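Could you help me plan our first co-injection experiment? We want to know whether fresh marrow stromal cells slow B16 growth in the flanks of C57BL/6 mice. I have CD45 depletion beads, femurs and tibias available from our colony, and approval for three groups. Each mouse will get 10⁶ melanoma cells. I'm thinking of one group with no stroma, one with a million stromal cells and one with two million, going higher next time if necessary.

Change your middle group to 10⁵ stromal cells. As drafted, your design skips the dose that works. A tenth as many stromal cells as B16 cells reduces growth, but matching the numbers gives only slight suppression, and two million would be expected to resemble your controls. You could end up escalating and then abandoning active cells.

Flush the bones, remove CD45-positive cells with your beads and use the remainder that day, without culturing it. Divide that one preparation so that your groups receive zero, 10⁵ or 2 × 10⁶ stromal cells, always with 10⁶ B16 cells. Keep the top dose because not every lab sees the same thing, and this layout checks the pattern in yours.

Weigh the tumors roughly two weeks later, expecting a reduction in size and not a cure. You have reproduced the pattern if the 10⁵ group comes out below both of the others. That dose isn't a known optimum, but it is a working one, so adopt it for your next experiments once you see that result.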